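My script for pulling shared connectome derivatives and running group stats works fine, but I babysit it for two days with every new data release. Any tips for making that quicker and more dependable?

I'd turn the script into a Snakemake workflow that resumes after failures and only processes what has changed. Make download, validation and extraction separate jobs for each subject, with group statistics at the end. Nextflow is equally good if your colleagues use it, and for a small job, Make or a cluster job array may be enough. Note where you intervened last time, because those are the steps to automate first.

For downloads, fetch only the files you need and compare the release manifest or checksums against your local copy. Use rclone, aws s3 sync or DataLad, depending on the host, with four to eight parallel transfers and about three retries. Write to a temporary name and rename after verification, so a partial file never passes as finished. If transfer dominates, consider computing in the cloud region that holds the data.

Put a short check at the front that tests credentials, disk space, expected columns and subject IDs. Have it compare the pipeline version and atlas with the previous release too, and read the changelog yourself, since providers sometimes reprocess old subjects under the same filenames. If the release offers filtered and unfiltered variants, fetch both for a few subjects and flag identical pairs, because a labelled step may not have run. Then check each matrix for dimensions, parcel order and missing values. Log individual failures and carry on, but stop before the statistics if any remain unexplained.

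For speed, store the extracted edges in one HDF5 or NumPy array, fit all edges together as a matrix operation, and split permutations across cores. Pin the software in a container or lockfile, fix the random seeds, and keep the release number in a configuration file, with separate outputs for each release.

Before each full run, send ten subjects through with 100 permutations, which catches most breakages in minutes. Then submit the real job and have it email you subject counts, exclusions and a plot of new against old effect sizes. Run the previous release through once first to confirm that you reproduce your existing results.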